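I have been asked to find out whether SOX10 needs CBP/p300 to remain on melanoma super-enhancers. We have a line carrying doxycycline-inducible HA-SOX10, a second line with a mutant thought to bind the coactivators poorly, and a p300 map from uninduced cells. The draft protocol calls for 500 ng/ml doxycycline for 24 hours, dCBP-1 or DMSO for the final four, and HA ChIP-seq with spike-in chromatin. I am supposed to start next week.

What would I conclude if the tracks looked identical? Below saturation, signal is roughly abundance × binding per molecule. Even a short exposure to a CBP/p300 degrader can push an inducible transgene up, and 1.5 times the protein would conceal a one-third loss of binding. The spike-in corrects for sample handling, so it would leave that concealment intact. So would good replicates and complete depletion. I cannot safely divide by protein level afterwards, because binding may be cooperative or saturable. I need equal SOX10 in the nuclei before I fix them.

First, I will run the exact 24-hour schedule in both arms and quantify nuclear HA on an immunoblot within its linear range. The evidence for a rise comes from a single cell line, and the masking is inferred, so my cells may need no adjustment.

Second, if the bands differ, I will titrate doxycycline in degrader-treated cells and take the dose that matches DMSO, ideally near native SOX10 levels. A dose borrowed from another line would be no use. The mutant needs its own series, as its requirement could be very different.

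Third, I will do the ChIP at the chosen doses, saving cells from that batch to confirm both equal HA and loss of CBP/p300.

Fourth, I will use the uninduced map to compare signal at p300-rich sites and, separately, at p300-poor sites. I will not rely on peak counts, because a protein that loses its targeting can scatter into more peaks.

Fifth, I will corroborate the answer with the mutant or the catalytic inhibitor A-485, checking abundance again.

If occupancy falls at matched levels, that supports dependence. If it holds despite verified depletion, CBP/p300 is largely dispensable for keeping SOX10 bound over those four hours. If it holds while HA has risen, the question remains open and I must repeat the experiment at matched levels.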